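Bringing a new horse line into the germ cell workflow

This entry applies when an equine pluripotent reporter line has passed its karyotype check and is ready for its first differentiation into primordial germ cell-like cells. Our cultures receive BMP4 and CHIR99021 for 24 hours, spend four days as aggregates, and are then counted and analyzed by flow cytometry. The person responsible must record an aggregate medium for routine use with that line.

Most people would start with 200 ng/ml aggregate BMP4 and call zero the negative control. After this preinduction, however, extra BMP4 can suppress induction.

1. Test 0, 20, 60 and 200 ng/ml with equal replication, because zero may win.
2. Retain BMP4 during preinduction, because specification still needs BMP.
3. Gate on undifferentiated and reporter-free cells, because BMP4-free aggregates may contain the most positives.
4. Choose by percentage and positive cells per aggregate, then confirm germ cell markers, because fluorescence alone cannot establish identity.
5. Repeat for each clone, because the supporting evidence is limited and comes from rhinoceros.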